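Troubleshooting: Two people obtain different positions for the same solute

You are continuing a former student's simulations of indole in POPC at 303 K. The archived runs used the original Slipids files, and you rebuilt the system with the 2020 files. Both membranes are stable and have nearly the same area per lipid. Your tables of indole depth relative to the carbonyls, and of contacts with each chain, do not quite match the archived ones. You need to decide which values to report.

Reporting the newer values by default could present a feature of the lipid model as a property of indole. The 2020 refit describes the POPC headgroup and glycerol better, but changes how the chains leave the backbone. Expect about fourfold worse sn-1 order error and esters that share one depth. Matching areas cannot exclude this.

**Match the conditions.** Run both versions without indole, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs. Check the archived inputs too. The original tolerates 1.2 nm, but 1.0 nm expands the area by a couple of percent.

**Score each region.** Evaluate S = ⟨3cos²θ − 1⟩/2 hydrogen by hydrogen, with θ the tilt of the C–H bond from the bilayer normal. Average the absolute differences from NMR for sn-1, for sn-2 and for the headgroup with glycerol. A whole-lipid score makes the versions look alike.

**Inspect the upper chains.** Two hydrogens on C2 or C3 are split if their values differ by over 0.02. The update repairs glycerol g1 splitting while adding false splitting to sn-1. Upper sn-2 is imperfect in both.

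**Locate the esters.** From their density profiles about the bilayer center, calculate |z(sn-2)| − |z(sn-1)|. It should exceed zero by more than its block-averaged uncertainty. Otherwise, suspect the backbone, however good the glycerol order looks. See whether the sn-1 chain end has lost its deeper position too.

**Check thickness.** Compare the head-to-head distance and the Luzzati thickness, measured between the half-bulk water density points, with experiments interpolated to 303 K.

**Decide.** Report the version that performs best where indole sits, normally the original, and acknowledge its weaker glycerol description. This advice has a narrow basis: one lipid, one temperature and an ester offset inferred from structure. Sampling could also explain your mismatch, so repeat the indole runs with both versions before claiming any chain preference.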